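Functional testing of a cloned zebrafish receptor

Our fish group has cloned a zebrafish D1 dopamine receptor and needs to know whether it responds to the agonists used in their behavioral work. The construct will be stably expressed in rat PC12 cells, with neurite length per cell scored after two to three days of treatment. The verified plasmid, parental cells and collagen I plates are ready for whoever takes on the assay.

The host releases dopamine, so a working D1 receptor can trigger outgrowth before any drug is added. Selection does not remove this, and a simple comparison with vehicle could make a good clone seem unresponsive. The doses below derive from one engineered line and need checking for the fish receptor.

1. Compare untreated transfectants with parental cells, and try 10 µM SCH-23390 and 10 µM haloperidol separately. Excess neurites that antagonists prevent implicate the receptor.
2. If haloperidol works, carry stocks in it from gene delivery through seeding. Outgrowth is cumulative, so protection must begin early.
3. Wash it out completely the day after seeding, to free the receptor.
4. Supply 10 µM reserpine with both vehicle and agonist for the entire 48–72 hours. This drains dopamine stores that would otherwise restart growth.
5. Take agonist minus vehicle, both under reserpine, to isolate the drug's contribution.
6. Verify that an agonist restores neurites, since sick cells also give low baselines. If antagonists lower the background but reserpine does not, consider incomplete depletion or constitutive activity.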